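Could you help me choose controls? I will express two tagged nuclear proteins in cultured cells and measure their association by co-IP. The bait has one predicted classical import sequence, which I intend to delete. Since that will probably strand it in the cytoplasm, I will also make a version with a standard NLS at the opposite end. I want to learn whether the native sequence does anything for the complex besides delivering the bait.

The customary reasoning is that a motif is needed only for import if another NLS restores co-IP. Its flaw is that the replacement can conceal the motif's importance. This happens for tagged Arabidopsis VIN3 with VAL1 on overexpression in HEK293T cells: rescue works, although a single change in the native motif largely or wholly removes co-IP without displacing VIN3 from the nucleus. Your pair needs its own test.

Find the four-residue NLS core and replace only its third residue, the least important for importin binding, with alanine. If a nuclear paralog associates poorly, make another mutant carrying its third residue. Give neither mutant an added NLS.

Image them, and choose another substitution for any that turns cytoplasmic. Then run the co-IP with wild type, both deletion constructs and a tag-only control, keeping inputs equal.

If association persists, call the binding role unresolved, since the remaining basic residues could do both jobs. If a well-expressed nuclear mutant loses its partner, conclude that location alone does not explain association, and move to purified binding assays with and without importins.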